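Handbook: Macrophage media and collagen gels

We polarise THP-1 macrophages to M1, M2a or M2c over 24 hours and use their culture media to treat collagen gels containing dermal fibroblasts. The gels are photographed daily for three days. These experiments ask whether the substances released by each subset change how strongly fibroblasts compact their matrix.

1. Save the 0–24 hour medium, centrifuge it and store it at −80°C. Discarding it loses the early M1 burst of TNF-α, IL-1β and IL-18, which can make the subsets look alike.
2. Refeed without polarising agents and collect at 48 hours to see what persists.
3. Assay both collections from at least three batches for those cytokines, IL-8, IL-12, MCP-1, TGF-β and the polarising cytokines. If the distinguishing factors persist, late medium may suffice.
4. Otherwise, add recombinant factors to fresh medium at each subset's mean early concentrations. Omit the agents, because LPS/IFN-γ itself alters compaction.
5. Test plain medium, early medium, agents alone, cocktail alone and cocktail plus agents. Preincubate the agents without cells for 24 hours to mimic decay, and match serum because it increases compaction.
6. Calculate percentage compaction as 100 × (1 − area/initial area). Compare cocktails only if adding the agents reproduces the early medium's effect, since a mismatch suggests missing factors or incorrect doses.

Evidence for this procedure is limited, and conclusions cover only the factors included.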